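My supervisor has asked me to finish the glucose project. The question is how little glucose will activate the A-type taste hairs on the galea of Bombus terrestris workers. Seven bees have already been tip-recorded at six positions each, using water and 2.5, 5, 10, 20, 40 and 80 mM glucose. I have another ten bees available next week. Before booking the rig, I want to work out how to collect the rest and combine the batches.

Each trace records a hair's reaction to a whole solution, so water can contribute spikes alongside glucose. That contribution is larger in hairs 4–6 from the tip than in hairs 1–3. I can't sort it from the main sugar neuron's output, and it might even come from that cell.

Nor can I subtract it. Inactive sugars such as xylose abolish water firing beyond roughly 10 mM. If glucose does too, a hair could swap water spikes for sugar spikes with little change in its total, and I would miss the response. A fixed offset for position wouldn't reveal that swap. Both batches must therefore contribute only hairs 1–3.

First, since support for this pattern is slim, I'll plot the existing water counts for all six positions. I'll also run graded lactose on spare workers to learn how any background in the quiet hairs changes. The glucose files stay closed until the positions are fixed.

Next, I'll archive the old recordings of hairs 4–6 and record the first three hairs in each new bee. Demineralized water goes first, followed by the same glucose series, with no less than three minutes between applications.

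For both batches, I'll tally spikes from 100 to 1,100 ms after the artifact. Shape won't reliably identify the cells, so I'll go by timing, accepting solitary spikes and bursts with gaps of 5–10 ms. Wherever two spikes fall less than 2.5 ms apart, one belongs to another neuron and comes off the tally.

Then I'll fit the individual hair counts using `spikes ~ concentration + (1|bee) + (1|bee:hair)`, with concentration as a factor and an error distribution that the residuals support.

Finally, I'll give my supervisor the weakest concentration significantly above water after adjustment for multiple tests, and its lower neighbor. I'll note that the whole bee's detection limit could be different.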